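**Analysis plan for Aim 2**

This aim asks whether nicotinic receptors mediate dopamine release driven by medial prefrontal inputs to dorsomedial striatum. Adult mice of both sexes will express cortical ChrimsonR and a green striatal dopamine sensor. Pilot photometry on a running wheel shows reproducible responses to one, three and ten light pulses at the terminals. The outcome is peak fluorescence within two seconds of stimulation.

The conventional first test would be intraperitoneal mecamylamine. We will not rely on it, because optogenetic responses can withstand even 10 mg/kg, a dose that markedly lowers sensory-evoked dopamine.

Our primary comparison will instead use infusion through an optofluid cannula at the stimulation and recording site. Each mouse will receive mecamylamine (1.2 µg in 0.6 µL over ten minutes) and saline on counterbalanced days. We will express post-infusion peaks as percentages of baseline and compare treatments within animals for each pulse count. We anticipate that roughly two-fifths will persist under drug.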